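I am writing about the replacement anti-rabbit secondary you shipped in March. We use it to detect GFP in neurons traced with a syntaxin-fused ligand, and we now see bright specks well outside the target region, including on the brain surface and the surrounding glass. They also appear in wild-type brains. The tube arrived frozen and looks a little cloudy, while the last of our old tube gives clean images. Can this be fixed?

Yes, very likely. The specks are almost certainly aggregates of the secondary antibody, probably caused by freezing in transit. The cloudiness, the deposits on glass and in wild-type brains, and your clean results with the old tube all point to this rather than to your tracing system.

Spin the tube at about 15,000 g for 10 minutes at 4°C and transfer the supernatant to a fresh tube, leaving the bottom few microliters behind. Dilute it in blocking buffer as usual, then spin again or pass the working solution through a 0.22 µm low-protein-binding filter. Keep the cleared stock dark at 4°C and avoid refreezing it.

Before using valuable samples, stain a few traced and wild-type brains alongside the old antibody with identical imaging settings. Some antibody will have been lost in the pellet, so try both your usual concentration and twice that. Brains already stained may improve with extra washes in PBS with 0.3% Triton, although aggregates often stay stuck.

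If specks persist or the signal is weak, the tube needs replacing. A cloudy antibody is reason enough to request that now, so send us the lot number and a photograph, and mention that it arrived frozen. Meanwhile, save the old tube for your most important brains, or use a directly conjugated anti-GFP if you have one.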